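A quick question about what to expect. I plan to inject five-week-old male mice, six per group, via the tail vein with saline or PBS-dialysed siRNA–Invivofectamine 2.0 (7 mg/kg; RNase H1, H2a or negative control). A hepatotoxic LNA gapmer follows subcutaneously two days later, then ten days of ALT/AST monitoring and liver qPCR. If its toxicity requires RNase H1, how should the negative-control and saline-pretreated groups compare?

Let's begin with what ALT and AST report: enzyme leaking from damaged cells, whatever the cause. Both groups receive the gapmer and retain RNase H1, so both have the machinery for toxicity.

Could the lipid–siRNA complex supply that signal itself? It can irritate the liver, but any rise should be mild and fading when we give the gapmer two days later. To mislead us, it would have to rival a hepatotoxic gapmer's effect, often roughly tenfold or more and building over days. That is unlikely, and a bleed just before gapmer dosing would show it.

Could the carrier instead hide injury by reducing gapmer uptake? The two-day gap and different uptake routes make a large effect unlikely, and comparable target knockdown by qPCR would confirm delivery. If RNase H1 were irrelevant, we would see injury in its knockdown group too, so that arm is the real test.

We should expect the negative-control and saline-pretreated groups to show similar, marked ALT and AST rises, with similar target knockdown and comparable RNase H1 mRNA. Only the RNase H1 siRNA group should be substantially protected, with the H2a group resembling the controls.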